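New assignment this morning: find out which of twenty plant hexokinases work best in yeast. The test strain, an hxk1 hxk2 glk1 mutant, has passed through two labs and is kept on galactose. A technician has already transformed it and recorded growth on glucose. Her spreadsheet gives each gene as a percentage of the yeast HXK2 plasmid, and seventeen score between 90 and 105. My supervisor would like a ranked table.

Growth can distinguish enzymes only while the enzyme is what limits it. A hidden defect in this well-travelled mutant would slow HXK2 too, letting weak kinases score 100 percent. My table therefore needs another number first: µ(HXK2 rescue)/µ(wild-type parent), from exponential ln(OD) slopes in the same glucose medium, with empty vector alongside. Plasmid burden could explain a modest shortfall. Something like a third, with scores this bunched, points to the host. In that case I'll delete the three genes afresh in healthy yeast using Cas9, recheck the ratio, and measure all twenty again.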